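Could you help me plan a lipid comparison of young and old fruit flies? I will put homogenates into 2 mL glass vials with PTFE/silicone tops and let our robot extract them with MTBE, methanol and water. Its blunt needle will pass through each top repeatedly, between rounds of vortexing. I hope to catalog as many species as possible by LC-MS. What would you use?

Use plain PTFE discs and a conical side-port needle. Your silicone-backed tops release intense polysiloxane contamination when repeatedly pierced and vortexed with MTBE, and discs reduce it over 100-fold. The new needle is needed because blunt tips occasionally core discs. Discs won't reseal, so weigh a pierced solvent vial across your longest wait.

This is established on one robot, so send blanks under both closures through your complete program. Compare the peaks spaced 74.019 Da apart, and if the discs lower them sharply, use discs for the flies.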